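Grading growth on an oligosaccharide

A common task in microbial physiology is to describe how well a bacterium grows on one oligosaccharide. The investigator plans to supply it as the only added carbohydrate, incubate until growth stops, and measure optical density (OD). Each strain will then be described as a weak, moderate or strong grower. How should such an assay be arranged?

An endpoint OD arises from a particular strain meeting a particular dose, and raising the dose can lower it. *Bifidobacterium infantis* ATCC 15697, in microplates of modified MRS, does best on 0.4–0.8% 2′-fucosyllactose and loses nearly half that OD at 2%. In other systems, treat this as a risk to check.

Before assigning a weak or moderate grade, grow the strain at 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2% in otherwise identical medium. Resuspend and read OD, checking pH before attributing any decline to acid. Grade near the strain's own peak, quoting the concentration.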